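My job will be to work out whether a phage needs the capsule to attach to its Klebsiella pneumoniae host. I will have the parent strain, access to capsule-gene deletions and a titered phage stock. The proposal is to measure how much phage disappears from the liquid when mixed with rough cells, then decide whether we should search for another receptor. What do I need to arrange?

I can't treat rough as meaning capsule-free. In K7, the ΔwcaJ, ΔGT-1 and ΔGT-2 mutants are all rough and give no GH-K3 plaques, but over an hour they adsorb most, about half and under a tenth of the phage, respectively. The first two retain polysaccharide above 250 kDa. It might be incomplete capsule that binds phage, although exposed OmpC or LPS could also explain the binding. Labs don't all get the same result, so I need to see what my strains do.

First, I'll request at least two different capsule mutants. That is my priority, because the choice of mutant can shift the answer about tenfold.

Second, I'll mix each strain at 2 × 10⁹ CFU/ml with phage at 2 × 10⁷ PFU/ml at 37°C, alongside a cell-free tube. At 10 and 60 minutes, I'll remove the cells and titer what is left. Adsorption is one minus the sample titer divided by the control titer. Stopping early could hide about half of a slow binder's uptake. The parent must be sampled before progeny emerge.

Third, for any mutant that binds, I'll extract polysaccharide from 10⁹ CFU with hot water-phenol and remove protein, nucleic acid and LPS. I'll run it next to parental extract on 12% SDS-PAGE, stain with alcian blue, and silver-stain LPS separately. I need the size distribution, since a rough mutant's total polysaccharide can be unchanged.

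Fourth, if large polymer shows up, the stain alone won't tell me that it is capsule. My first attempt will be to treat the cells with a capsule-specific depolymerase and see whether band and binding go together.

If the parent binds and the mutants stay at background for the full hour, I'll report capsule dependence. If cells chemically shown to lack capsule still bind, I'll begin the search for another receptor.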